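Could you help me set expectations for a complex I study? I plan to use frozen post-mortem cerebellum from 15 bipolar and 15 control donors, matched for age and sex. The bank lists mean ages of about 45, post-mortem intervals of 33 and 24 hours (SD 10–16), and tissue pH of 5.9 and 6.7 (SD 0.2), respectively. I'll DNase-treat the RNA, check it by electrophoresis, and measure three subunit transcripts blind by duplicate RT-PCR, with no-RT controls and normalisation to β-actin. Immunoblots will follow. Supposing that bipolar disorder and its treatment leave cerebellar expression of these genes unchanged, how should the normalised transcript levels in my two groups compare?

Don't count on equal levels. The groups could well differ with no disease effect at all, most plausibly with lower subunit transcripts in the bipolar samples, although the size and direction depend on the genes.

The reason is tissue pH. The extra nine hours of post-mortem delay is a modest concern, since the distributions overlap widely and brain RNA tolerates delay fairly well. A gap of 0.8 pH units, however, is four standard deviations, so almost every bipolar sample will be more acidic than almost every control. A pH of 5.9 usually points to a prolonged terminal illness with hypoxia and lactate accumulation. That tends to go with poorer RNA integrity and with altered expression before death. Energy metabolism transcripts are especially prone to fall, so a mitochondrial complex would be particularly exposed.

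Normalising to β-actin cancels this only if actin and your targets change in proportion, which you cannot assume. If actin falls further, the ratios could even rise. Electrophoresis will reveal badly degraded RNA, but intact RNA can still carry the expression changes of a slow death. Blinding, duplicates and no-RT controls do not touch this bias, and matching immunoblots would not settle it, because proteins can also be affected by the terminal state.

Nor can you reliably adjust for pH afterwards. With so little overlap, pH and diagnosis are nearly the same variable.

Before using the tissue, ask the bank to confirm the pH values and supply donors matched for pH and agonal state, ideally for post-mortem interval too. Adding low-pH controls would also help. Measure RNA integrity numerically, and use short amplicons and several validated reference genes. With the present donors, you could not attribute a difference to bipolar disorder.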